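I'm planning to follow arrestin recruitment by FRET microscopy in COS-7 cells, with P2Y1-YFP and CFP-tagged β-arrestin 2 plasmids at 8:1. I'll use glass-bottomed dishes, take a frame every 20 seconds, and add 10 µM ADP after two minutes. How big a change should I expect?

Possibly very little. You're loading cells heavily with one component, and that often makes a resting state resemble a stimulated one. Reporters meant to be destroyed unless an RNA shields them, for instance, shine without it when overproduced, probably by outrunning disposal.

Your equivalent is arrestin bound before ADP arrives. In HEK293T BRET assays, excess P2Y1 recruits it through constitutive activity and can erase the agonist response. I suspect your setup would also make ADP look inactive.

To find out, hold arrestin DNA low and constant, and dilute receptor DNA across a thousandfold range, from 10:1 to 1:100, adding empty vector to compensate. Test vehicle, ADP and 10 µM of the inverse agonist MRS2500. If I'm right, MRS2500 should lower FRET at high doses, while ADP's effect should emerge lower down. Image where ADP gives the largest reproducible increase.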